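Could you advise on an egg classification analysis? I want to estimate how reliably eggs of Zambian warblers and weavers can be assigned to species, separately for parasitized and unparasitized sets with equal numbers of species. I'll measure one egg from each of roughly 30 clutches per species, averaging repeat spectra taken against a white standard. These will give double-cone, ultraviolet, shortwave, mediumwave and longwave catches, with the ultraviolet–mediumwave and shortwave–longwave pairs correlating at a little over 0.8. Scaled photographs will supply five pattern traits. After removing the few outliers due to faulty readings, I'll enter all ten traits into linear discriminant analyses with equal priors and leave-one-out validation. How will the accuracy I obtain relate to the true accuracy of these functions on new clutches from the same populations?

Let's set the information against what we are fitting. With, say, five species per set, we have 150 independent eggs and about 145 degrees of freedom for a pooled covariance of ten traits, which is comfortable.

Could the colour correlations destabilise it? A correlation just above 0.8 inflates coefficient variance roughly threefold, whereas numerical trouble needs correlations very near one. Individual weights will wobble, but their changes largely offset each other in predictions, and leave-one-out validation already counts the resulting errors. If we normalise the four single-cone catches to sum to one, we simply drop one, losing no information.

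Could information leak from the test egg? One egg per clutch keeps siblings out of training, and we are selecting no traits. Removing a few faulty readings is also harmless. Each fold trains on 29 rather than 30 eggs of one species, probably costing under a percentage point, while sampling error at 70% accuracy is roughly four points.

So we should obtain a nearly unbiased, perhaps very slightly pessimistic, estimate of accuracy on new clutches, with species weighted equally. In our example it would usually lie within about seven or eight points of the truth. Equal species numbers give both sets the same chance baseline, and we can keep the correlated traits.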